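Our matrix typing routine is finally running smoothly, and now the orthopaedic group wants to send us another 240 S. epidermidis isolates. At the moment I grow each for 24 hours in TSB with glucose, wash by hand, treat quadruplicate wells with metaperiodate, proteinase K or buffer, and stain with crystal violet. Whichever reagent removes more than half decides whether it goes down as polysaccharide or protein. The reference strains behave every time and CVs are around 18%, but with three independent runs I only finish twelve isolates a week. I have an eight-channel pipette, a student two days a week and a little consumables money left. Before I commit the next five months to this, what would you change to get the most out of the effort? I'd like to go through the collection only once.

I would replace metaperiodate with dispersin B, which specifically cleaves PNAG (PIA), the polysaccharide you want to detect. Periodate oxidises many sugars, damages proteins and can leave PNAG-dependent biofilms attached even when your references behave. One biofilm can need both PNAG and protein, so your rule could file mixed isolates as protein. This failure varies between labs and may not affect yours, so check before starting.

1. Spend two weeks comparing both reagents on your references and a dozen typed isolates, favouring periodate-resistant ones. If any of those detach with dispersin B, retest your earlier protein calls. Start with dispersin B at 20 to 40 µg/ml in PBS for one to two hours at 37 °C.
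2. Use four treatments: buffer, dispersin B, proteinase K and DNase I (the last two at 100 µg/ml). Check in the pilot that one buffer suits all three enzymes, since DNase needs magnesium and calcium.
3. Drop to duplicate wells and two independent runs, adding a third for discordant results or 35 to 65% removal. One column per isolate fits nine isolates, two references and blanks on a plate. At six plates a week, that is nine weeks before repeats.
4. Record starting OD and percentage removal, and allow mixed (sensitive to both dispersin B and proteinase K), unresolved and weak-biofilm categories.
5. Have your student array the collection as 96-well glycerol stocks and save pellets for ica PCR.

About 5 mg of dispersin B should cover this at 100 µl per well. If that is unaffordable, run the PCR first and reserve the enzyme for ica-positive isolates.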